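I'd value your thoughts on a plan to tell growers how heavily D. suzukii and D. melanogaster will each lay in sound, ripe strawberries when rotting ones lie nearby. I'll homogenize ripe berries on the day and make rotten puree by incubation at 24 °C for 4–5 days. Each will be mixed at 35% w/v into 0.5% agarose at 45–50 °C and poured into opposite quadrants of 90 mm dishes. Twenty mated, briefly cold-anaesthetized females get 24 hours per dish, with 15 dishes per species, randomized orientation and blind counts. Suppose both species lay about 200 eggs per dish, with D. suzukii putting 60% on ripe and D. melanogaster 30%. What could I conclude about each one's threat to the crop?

I'll follow an egg from the female to my count. In a field, she has to find a berry, accept its surface and get the egg through its skin. In my dish, the blender has removed that last barrier, and both choices are equally soft 0.5% agarose. I'd count about 120 eggs on ripe puree for D. suzukii and 60 for D. melanogaster, which tempts me to call the second half as dangerous as the first.

But would those eggs ever get into a sound strawberry? D. suzukii has an enlarged, serrated ovipositor that cuts intact skin. D. melanogaster largely depends on wounds or decay, so most or all of its 60 eggs would go elsewhere or be withheld. That difference is big enough to overturn the comparison. Even the 60% for D. suzukii may not transfer, because I've removed firmness cues, released juice and put both odours in one small headspace. Its ability to attack ripe fruit is well established, but this percentage belongs to my substrate.

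Could I also lose eggs before counting? Some early ones may hatch within 24 hours, and buried ones are easier to miss. Counting promptly and including empty shells should keep that error small beside a 30-point difference between species.

I could conclude that D. suzukii is more willing than D. melanogaster to choose ripe over rotten puree, but I couldn't give growers laying rates or a two-to-one threat ratio. In sound berries, I'd expect substantial laying by D. suzukii and almost none by D. melanogaster, which mainly exploits damaged fruit. To put numbers on that, I'd cage each species with whole ripe berries, inspected for damage, with and without rotting berries nearby. I'd include deliberately wounded berries, count eggs and emerging adults per berry, and check the result in the field before advising on crop losses.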